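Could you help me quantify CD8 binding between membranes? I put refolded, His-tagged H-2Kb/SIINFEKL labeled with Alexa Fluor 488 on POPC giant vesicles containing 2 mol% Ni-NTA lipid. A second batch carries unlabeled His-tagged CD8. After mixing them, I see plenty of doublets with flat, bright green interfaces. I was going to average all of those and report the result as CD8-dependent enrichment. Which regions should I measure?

Start with a well containing only your H-2Kb vesicles, at exactly the same loading. Refolded, labeled class I MHC can stick vesicles together and collect between them. Some of your doublets may therefore contain no CD8, and averaging them all would credit CD8 with that signal.

For each pair, measure the mean intensity of the interface and of each vesicle's free membrane, subtract background, and take R = I(contact) / [I(free A) + I(free B)]. Two equal coats that merely overlap look twice as bright and give 1. A higher value in the H-2Kb-only well indicates self-binding, provided a lipid dye stays near 1. Use CD58 alone as a negative control and CD2 vesicles with CD58 vesicles as a positive one.

Then repeat the mixture with a distinct lipid dye in the CD8 vesicles. Report Kb–Kb and Kb–CD8 contacts separately, beside the baseline, across at least three preparations.

Only one laboratory has described this self-binding, so let your own receptor-free well tell you how much it matters.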